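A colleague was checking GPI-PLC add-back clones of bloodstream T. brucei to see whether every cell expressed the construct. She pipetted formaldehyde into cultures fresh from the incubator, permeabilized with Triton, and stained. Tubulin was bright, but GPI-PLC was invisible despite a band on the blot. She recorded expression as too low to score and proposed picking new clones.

These slides cannot establish low expression. Fixation at 37°C can erase GPI-PLC staining while sparing tubulin, most likely because cross-linked VSG covers the target even after Triton extraction. She should repeat with the same clones and a wild-type control, cooling them before fixation. That means adding five volumes of ice-cold PBS (pH 7.5) containing 10 mM glucose and 40 mM sucrose, pelleting at 4°C, and washing cold. The chilled suspension then receives an equal volume of cold 6% paraformaldehyde for 10 minutes at 0°C. She can score the clones once the wild type stains.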